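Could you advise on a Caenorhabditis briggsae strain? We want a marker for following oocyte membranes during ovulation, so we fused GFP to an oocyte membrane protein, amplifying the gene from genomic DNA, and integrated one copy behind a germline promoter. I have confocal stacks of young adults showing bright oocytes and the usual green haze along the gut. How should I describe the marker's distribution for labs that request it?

Writing "oocytes only" could omit a tissue. Your genomic fragment carries native introns, which may contain sites for intestinal GATA factors and drive gut expression despite the germline promoter. This is a possibility in C. elegans and needs checking in your species. Scan both intron strands, treating matches only as leads. Then image whole tagged and age-matched untagged adults identically, including a long exposure, and subtract the untagged intestinal mean. If the remainder exceeds control variation, is specific to the GFP channel and recurs in independent insertions, list the intestine too.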